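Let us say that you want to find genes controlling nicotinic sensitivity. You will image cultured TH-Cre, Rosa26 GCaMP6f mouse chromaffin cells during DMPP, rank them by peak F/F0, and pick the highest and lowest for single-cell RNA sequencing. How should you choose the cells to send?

Look at resting brightness before you pay for sequencing. TH-Cre labels these cells patchily, and the barely fluorescent ones give ratios seven- to eightfold lower with normal-looking kinetics. They will crowd the bottom of your ranking. Your gene list might then reflect reporter expression, although a real calcium difference is also possible.

Before treating dim cells as insensitive, check their indicator level in a sister dish by saturating with ionomycin and high calcium. For the sequencing itself, switch to Sox10-Cre, which provides full labeling and consistently strong responses, and pick your cells from those cultures.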